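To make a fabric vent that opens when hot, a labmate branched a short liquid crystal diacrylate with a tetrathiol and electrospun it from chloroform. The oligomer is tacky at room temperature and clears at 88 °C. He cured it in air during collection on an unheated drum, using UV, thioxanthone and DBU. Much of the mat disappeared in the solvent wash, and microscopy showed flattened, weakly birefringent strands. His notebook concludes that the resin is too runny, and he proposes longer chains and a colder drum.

Micrographs of a washed mat of soft oligomer show only the shape and order that crosslinking fixed in time. Whatever cured too slowly has merged, relaxed or dissolved. His losses in the wash therefore point to slow gelation, which both proposals could worsen. Cold slows the reaction, and longer linear chains dilute the reactive ends.

His first change should be to warm the drum surface to about 50 °C with an infrared lamp, keeping the chamber near 26 °C. That remains well below his clearing point, and the faster cure can outweigh the extra flow. He should use 8–16% thioxanthone and 12–20% DBU relative to oligomer mass. Any extra spinnability should come from branching, with R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5.

The size of the benefit is unknown, and 50 °C is only a starting point. He should make warm and unheated mats from one batch, wash them in dichloromethane, and judge shape by electron microscopy and alignment by polarized microscopy before cycling the vent without a load.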